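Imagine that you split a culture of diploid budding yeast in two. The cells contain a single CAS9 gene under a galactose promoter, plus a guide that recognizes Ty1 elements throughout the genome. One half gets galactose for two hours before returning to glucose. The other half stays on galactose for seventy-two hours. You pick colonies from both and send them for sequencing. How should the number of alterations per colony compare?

You might say thirty-six times as many. Or you might say that only untouched cells, already missing CAS9, could last three days. Instead, predict roughly three alterations in both groups, setting aneuploidy aside. Most long-term survivors do lack CAS9, but the damage itself probably removed it, so they escape with scars and then stop collecting them.

What the extra time changes is survival, from most cells to around one in a thousand. So choose the short exposure. This has not been widely tested, and you should sequence a handful of clones before trusting it in your strain.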